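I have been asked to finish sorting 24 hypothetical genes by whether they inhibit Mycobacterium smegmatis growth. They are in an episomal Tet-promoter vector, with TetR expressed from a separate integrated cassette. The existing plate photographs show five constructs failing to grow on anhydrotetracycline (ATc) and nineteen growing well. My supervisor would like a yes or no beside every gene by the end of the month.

The nineteen apparent negatives are where I could go wrong. A protein inhibits only above some threshold, and ATc may not release TetR enough to reach it. Raising the dose or weakening the repressor would leave the same doubt, so I need a host with no TetR.

I will electroporate equal amounts of all 24 plasmids into one batch of that host, alongside empty vector, a known inhibitor and no DNA. The same preparations will go into TetR cells without ATc to check their quality. Within each host, I will divide each construct's colonies per microgram by the empty vector's, then repeat independently.

Without TetR, inhibitors should lose around three logs or more, while harmless inserts may lose one. My starting cutoff is 0.01, though its basis is narrow and my replicate scatter may move it.

A reproducible positive by either transformation or induction earns a yes. A no requires normal results in both, plus an intact promoter and insert in the repressor-free transformants. Even then, it applies only at the expression achieved.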